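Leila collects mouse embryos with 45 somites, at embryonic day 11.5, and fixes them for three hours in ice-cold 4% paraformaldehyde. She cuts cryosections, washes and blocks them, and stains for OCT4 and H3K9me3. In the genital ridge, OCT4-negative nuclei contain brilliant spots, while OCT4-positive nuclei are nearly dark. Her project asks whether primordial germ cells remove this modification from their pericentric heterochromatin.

**Question 1. Do the brilliant somatic spots prove that the dark germ cells lack H3K9me3?**

No. They show only that the antibody works in somatic nuclei. At this stage, routine fixation can selectively leave germ cells looking negative although they retain the mark. Altered epitope availability is suspected but unproven.

**Question 2. Should Leila fix less, add antigen retrieval, or fix more?**

She should fix more, because this preserves the signal. After washing off the embedding medium, she should post-fix sections for 30 minutes at 37 °C, for example in 4% paraformaldehyde, then rinse, block and stain. Cryosections need no heat retrieval. Ten minutes at room temperature is insufficient, so a slide treated that way will reveal any dependence on fixation.

**Question 3. What must she see before claiming removal?**

The mark must be missing both after extended fixation and in nuclear spreads, made by slowly drying freshly dissociated gonadal cells in fixative and detergent. Comparing cell types at identical imaging settings, she should instead expect H3K9me3 to persist with some reduction.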